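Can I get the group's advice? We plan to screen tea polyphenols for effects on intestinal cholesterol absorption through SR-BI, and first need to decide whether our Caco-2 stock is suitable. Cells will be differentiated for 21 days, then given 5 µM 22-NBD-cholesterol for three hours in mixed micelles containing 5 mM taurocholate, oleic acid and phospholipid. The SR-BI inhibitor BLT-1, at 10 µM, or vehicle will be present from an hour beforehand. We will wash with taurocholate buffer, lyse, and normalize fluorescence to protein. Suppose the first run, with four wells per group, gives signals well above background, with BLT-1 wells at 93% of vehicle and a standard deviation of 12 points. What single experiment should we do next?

With four wells per group and a standard deviation of 12, the seven-point difference carries a 95% interval of roughly twenty points either way. That fits no effect or a quarter of uptake being blocked, so it cannot yet disqualify the stock.

Too little inhibitor seems unlikely. Micelles will sequester some BLT-1, but 10 µM with an hour's pretreatment should leave a generous margin. Twenty-one days is normally enough for differentiation, the signal clears background, and the taurocholate wash should remove most adhering micelles. Low SR-BI expression remains possible, but would this assay reveal the receptor even if it were working?

The NBD group makes the sterol considerably more polar than cholesterol. I would expect it to leave micelles and enter membranes unaided within seconds to minutes, whereas native cholesterol transfers through water much more slowly. SR-BI mainly speeds movement down a gradient, so its contribution fades as cells approach equilibrium with the micelles.

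Suppose cellular loading has a twenty-minute half-time and SR-BI supplies half the rate. Complete inhibition would lengthen that to forty minutes, yet at three hours the inhibited wells would read about 96% of vehicle. At ten minutes they would read about 54%. Those rates are illustrative, but they show how a substantial receptor contribution could produce your result. If unaided entry is ten times faster than the receptor route, even early readings would miss it. Results with this probe differ between labs, however, and some do find its uptake depends on SR-BI.

More replicates at three hours would resolve neither problem, and a blot would not establish transport. I need an early measurement with a sterol that depends more on assistance.

I would next run one short uptake time course on the same stock, replacing the NBD probe with tritiated cholesterol in the same micelles, with and without BLT-1, at 10, 20 and 45 minutes. Use six wells per group at each time and judge the stock by whether BLT-1 clearly lowers the initial slope. I am fairly confident the present assay cannot judge your cells, though their suitability remains open.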